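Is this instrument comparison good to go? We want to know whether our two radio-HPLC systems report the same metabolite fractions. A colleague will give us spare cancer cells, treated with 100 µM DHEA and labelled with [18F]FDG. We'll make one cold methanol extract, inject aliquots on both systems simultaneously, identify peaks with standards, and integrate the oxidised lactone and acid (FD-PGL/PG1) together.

Best answer: An inhibitor paired with a substrate analogue makes me pause, since its effect on the ordinary substrate may not transfer. DHEA blocks glucose-6-phosphate oxidation but can increase FD-PGL/PG1 and uptake, although knocking down its target, G6PD, lowers that metabolite. The cause is uncertain and findings vary among labs, so anyone assigning enzymes should check with FDG-6-phosphate assays and separate knockdowns.

To fool you, though, the effect has to enter an inference about the drug or the enzyme. Both your instruments receive the same extract. Whatever DHEA does to the cells is identical in every aliquot, and cannot create a disagreement between systems.

Go ahead. Count peaks at least five times background, divide each area by their sum, and compare the fractions.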